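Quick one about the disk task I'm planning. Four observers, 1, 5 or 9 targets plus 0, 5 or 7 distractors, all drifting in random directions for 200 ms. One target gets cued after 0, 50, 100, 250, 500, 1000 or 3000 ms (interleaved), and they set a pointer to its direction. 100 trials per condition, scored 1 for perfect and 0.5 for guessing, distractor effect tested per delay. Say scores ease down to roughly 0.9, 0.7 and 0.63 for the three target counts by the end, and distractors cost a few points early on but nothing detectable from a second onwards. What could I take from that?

A vanishing distractor effect would mean little if everyone were guessing by then, but your scores leave room to fall. Even nine targets sit 0.13 above chance, and five sit 0.2 above it. With 400 trials per condition, trial noise on each mean is roughly 0.015 or less, so a substantial cost would still show, especially pooled across target counts.

You could conclude that distractors modestly impair the early, rapidly fading representation of motion, while the short-term memory used from a second onwards is limited mainly by target number, with little or no distractor cost. The confidence interval on the late effect will tell you how little.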